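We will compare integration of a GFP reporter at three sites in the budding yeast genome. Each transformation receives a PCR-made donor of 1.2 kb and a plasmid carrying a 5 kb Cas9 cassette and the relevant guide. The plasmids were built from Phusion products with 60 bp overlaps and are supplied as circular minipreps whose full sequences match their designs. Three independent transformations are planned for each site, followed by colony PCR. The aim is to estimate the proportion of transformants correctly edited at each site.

The Cas9 cassette enters the cells in a plasmid that is already assembled and sequenced. Had it been supplied as a long PCR product for the yeast to join, incomplete terminal overlaps could have escaped notice on a gel and produced colonies carrying the marker without Cas9. That would have called for re-amplification with short primers at the extreme ends, and a different polymerase for any failure. Here every junction is known to be correct, and the donor is well below the 3–4 kb range of most concern. We will therefore keep our polymerase and proceed without end testing.

Donors will receive the routine size and concentration checks, and DNA amounts will be held constant across sites. We will pick colonies at random and count one as edited when PCR confirms both genomic junctions. Reactions that give no interpretable result will be repeated.

For each transformation, efficiency will be edited colonies divided by colonies genotyped. We will report all three values and their mean for each site, treating the transformation as the unit of replication.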